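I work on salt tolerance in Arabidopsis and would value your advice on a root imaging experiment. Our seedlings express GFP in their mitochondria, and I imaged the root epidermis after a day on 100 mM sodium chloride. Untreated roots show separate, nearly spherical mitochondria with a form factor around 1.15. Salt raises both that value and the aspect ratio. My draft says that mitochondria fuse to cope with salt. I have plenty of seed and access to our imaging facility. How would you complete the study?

Your draft needs a measurement of mitochondrial size before it can name a direction. Form factor equals perimeter²/(4π × area), and your untreated mitochondria are close to its floor of 1. In ideal geometry, a rod three times as long as it is wide reaches about 1.5, while two equal circles still touching reach 2. A mitochondrion finishing division can thus outscore one that has lengthened, and its aspect ratio will be high too.

Begin with the images you have. Verify that controls are round in every batch, then examine the salt-treated objects with the largest scores. Sort them into even tubules, buds, dumbbells and clusters. Remember that details below roughly 200–250 nm blur together, so an apparent tubule may be a row of fragments.

Put most of your effort into transmission electron microscopy. Grow a fresh batch, and fix some roots at the same hour that you image their siblings. Section the same root zone and cell layer. For about 100–150 mitochondria per treatment, spread over several seedlings, measure the longest span of each profile, called the maximum Feret diameter. Because the knife meets each organelle at an arbitrary angle, compare histograms as well as seedling averages.

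Then read the two measurements together. A shift toward longer profiles, with continuous tubules in the confocal images, supports elongation. A shift toward smaller profiles is consistent with fragmentation, and your conclusion would need reversing. Without a clear shift, you can report only a loss of circularity.

Should the profiles shrink, you can explore mitophagy by checking membrane potential, autophagic flux and mitochondrial mass, and by searching the sections for engulfed mitochondria.

There is little direct evidence on how often fragmentation raises this score, so do not assume it has in roots. Time-lapse imaging of your GFP line would let you watch for budding and count fission and fusion events.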